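Phenylalanine is tyrosine minus one hydroxyl group, so it cannot be phosphorylated. In one bacterial kinase, however, the swap can imitate phosphorylation, probably because that hydroxyl also holds neighbouring subunits together. The inferred effect on polysaccharide production comes out backwards.

Similarly, deleting a DNA polymerase's flexible loop can remove a hinge residue that touches DNA. The entire loop then looks necessary, although restoring that one residue restores activity. Both edits take away more than their designers intend.

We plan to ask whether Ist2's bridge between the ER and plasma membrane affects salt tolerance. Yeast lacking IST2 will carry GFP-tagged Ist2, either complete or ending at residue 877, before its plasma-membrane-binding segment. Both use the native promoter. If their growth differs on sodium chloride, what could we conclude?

This cut too could remove a second function and inflate the first. Like the hinge, the terminal segment may support what remains, so a damaged protein could pass for a requirement for tethering.

Tagged Ist2[1–877] can mislocalize and apparently aggregate instead of spreading through the ER. Its disordered tail seems to need anchoring at both ends. Results differ between laboratories, so check yours.

1. Image both constructs with an ER marker, looking for stray puncta.
2. Add a prenylation anchor, which can rescue localization. Unlike the hinge repair, this restores both functions, so it tests only whether the native anchor is needed.
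3. To move Ist2's partner Osh6 without tethering, pilot an untested alternative: graft residues 704–761 onto another ER protein and verify recruitment.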